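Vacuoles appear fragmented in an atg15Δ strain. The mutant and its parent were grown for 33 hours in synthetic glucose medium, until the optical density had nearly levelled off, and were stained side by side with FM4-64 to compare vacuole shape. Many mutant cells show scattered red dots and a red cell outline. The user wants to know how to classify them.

Giving both strains one standard chase assumes equally fast dye delivery, but those dots may be dye still in transit. In early stationary phase, allow wild type about 3 hours instead of the log-phase 30 minutes. Cells lacking Atg15 or Pep4 lag further, often beyond 3 hours. Before classifying anything, try 3, 4 and 5 hours in spent medium, and take each strain's shortest chase giving rims that match transmitted light. Longer chases are unproven, so if dots persist, judge shape by transmitted light and report the incompletely labelled fraction.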